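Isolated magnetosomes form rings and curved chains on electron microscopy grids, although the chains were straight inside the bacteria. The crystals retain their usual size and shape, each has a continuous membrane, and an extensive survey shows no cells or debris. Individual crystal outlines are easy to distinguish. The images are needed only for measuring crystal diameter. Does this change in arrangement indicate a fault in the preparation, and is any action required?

No, this is normal behaviour for isolated magnetosomes, and the preparation needs no corrective action. Inside the cell, the chain is held straight by a protein scaffold that includes the MamK filament. Once lysis removes that support, the particles still attract one another magnetically, and chains bend or close into rings, which reduces their stray field. Drying on the grid adds further rearrangement. Normal crystals, continuous membranes and an absence of debris all point to a good preparation.

Arrangement does not affect crystal diameter, and your outlines are clear, so go ahead with the images you have. Measure the dense crystal alone, excluding the membrane, and use one definition throughout, such as equivalent circular diameter or the mean of the long and short axes. A few hundred crystals from several grid squares is usually enough. Include every measurable crystal in each chosen field, particularly the small ones at chain ends, and skip only those that overlap or are cut by the image edge.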